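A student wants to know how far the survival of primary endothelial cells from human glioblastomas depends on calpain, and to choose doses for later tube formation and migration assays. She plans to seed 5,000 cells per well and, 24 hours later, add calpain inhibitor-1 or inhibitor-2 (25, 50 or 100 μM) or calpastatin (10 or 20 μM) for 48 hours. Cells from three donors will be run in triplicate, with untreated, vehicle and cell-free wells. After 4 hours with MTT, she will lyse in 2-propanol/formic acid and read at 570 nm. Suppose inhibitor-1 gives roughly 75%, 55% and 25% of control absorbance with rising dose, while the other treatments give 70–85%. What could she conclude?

Let's ask what we'd see if calpain loss explained the fall to 25%. Inhibitor-1 (ALLN) and inhibitor-2 (ALLM) have broadly similar, submicromolar potency against calpains, so both should cause large losses at these doses. Only ALLN does. The key difference is that ALLN also inhibits the proteasome at tens of micromolar, whereas ALLM does so poorly. Two days of proteasome inhibition could easily account for that gap.

Calpastatin is our most selective reagent, and it agrees with ALLM. Poor entry could understate its effect, so we need the cell-permeable peptide and evidence that calpain is blocked. Even the shared 15–30% decline needn't mean death, because slower growth or metabolism over 48 hours could produce that much change in MTT signal.

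We'd conclude that survival probably depends only modestly on calpain here, and that inhibitor-1's steep toxicity is probably off-target. She should check spectrin cleavage for calpain inhibition, ubiquitinated protein accumulation for proteasome inhibition, and a direct death stain. For migration and tube formation, we'd start with 10 μM permeable calpastatin and 25 μM or less of inhibitor-2, confirming inhibition and viability over those assays' duration. Inhibitor-1, even at 25 μM, would be hard to interpret.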